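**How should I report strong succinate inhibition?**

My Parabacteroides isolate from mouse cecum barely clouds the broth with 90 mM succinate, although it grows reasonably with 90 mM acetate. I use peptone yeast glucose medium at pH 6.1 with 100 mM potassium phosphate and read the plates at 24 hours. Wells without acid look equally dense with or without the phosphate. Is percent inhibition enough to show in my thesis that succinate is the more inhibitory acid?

**Best answer**

Repeat both acids and the acid-free control with no added phosphate and with 10, 50 and 100 mM. Strong buffer can leave control wells untouched while magnifying, or even reversing, an acid's effect. Succinate might do little to your isolate in weaker buffer, and your present plates cannot tell you.

Start from three separate cultures, keep sterile blanks, and bring every complete medium to pH 6.1. Record pH once the sterile media have equilibrated in the chamber, then again after growth.

At each phosphate level, calculate percent inhibition from blank-corrected readings as 100 × (1 − OD with acid / OD without acid). Fit OD against acid, phosphate and their interaction to test whether the effect changes.

Base your thesis claim on the least phosphate that keeps pH within roughly 0.3 units, as long as the neighboring levels tell the same story. If they do not, show them all beside their final pH values, because acidification can also shift inhibition. Tackle drift with less glucose or an earlier reading first.

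This behavior has not been mapped across many organisms, so check even 50 mM before trusting it.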